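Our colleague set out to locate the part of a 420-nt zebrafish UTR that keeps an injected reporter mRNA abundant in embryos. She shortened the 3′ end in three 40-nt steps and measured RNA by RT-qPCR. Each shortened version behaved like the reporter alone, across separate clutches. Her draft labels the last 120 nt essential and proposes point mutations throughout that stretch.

The measurements are reproducible, but the series ended too early to support that label. Each truncation creates a new junction and leaves some RNA without its usual partners. A partly removed, dispensable domain may interfere with a core elsewhere, and all three constructs could carry the same defect into every clutch. The proposed mutations might then target sequence the embryo does not need for protection.

The main revision is to continue past the failures. She should predict or probe the structure and remove each domain completely, placing several endpoints 5–10 nt apart just beyond its inner edge. Simply avoiding stems is not enough. Lacking a trustworthy structure, she can cut every 20–25 nt across the UTR.

For each RNA, she should compute (construct − reporter alone)/(full UTR − reporter alone) and choose a threshold from the spread of the controls. The provisional boundary belongs at the shortest reproducibly active construct, ideally backed by active neighbors, however many longer ones fail. The series is finished only when deeper deletions, including the next entire domain, remain inactive.

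She should then map the 5′ end and join the two trims to check for redundancy. To confirm the mechanism, she can block the relevant decay pathway, which should raise the unprotected reporter while leaving the protected one unchanged.

Mutagenesis comes after that, inside the confirmed core. Internal deletions should be compared with scrambled replacements of the same size and with length added back at either end, since rescue would indicate a length or spacing requirement. Last, she should try the core and full UTR at a second position, retaining flanks for any later transfer.

Her boundary may yet be right. Recovery after deeper cutting rests on little evidence, and its mechanism has not been established. If her extended series shows none, she can keep the original boundary.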